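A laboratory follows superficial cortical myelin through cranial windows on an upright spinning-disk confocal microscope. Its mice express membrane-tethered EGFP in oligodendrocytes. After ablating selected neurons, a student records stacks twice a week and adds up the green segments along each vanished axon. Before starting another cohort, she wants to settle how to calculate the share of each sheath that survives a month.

Sheaths without axons can become bright pieces linked by thin, dim membrane, which confocal imaging can miss.

**1. What does that imply for her sums?**

They are probably too small. Each undetected link is scored as lost myelin and makes one sheath look like several. Dividing by baseline cannot help, because the dimming develops afterward.

**2. How should she measure the next cohort?**

She should use two-photon excitation at 920 nm from baseline onward, with power, averaging, and threshold piloted on sheaths already lacking axons. She should trace through faint links, inspect apparent breaks in single slices at raised contrast, and deduct only shortened ends and signal-free gaps over about 1.5 µm, a working convention. Percent remaining is 100 × current length / baseline length.

**3. Are her existing stacks still useful?**

Yes, they give likely lower bounds and can show that sheaths outlast axons. Evidence for the bias is only qualitative, so she should image degenerating and healthy sheaths both ways in one session. A shortfall restricted to degenerating sheaths estimates her spinning disk's error.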